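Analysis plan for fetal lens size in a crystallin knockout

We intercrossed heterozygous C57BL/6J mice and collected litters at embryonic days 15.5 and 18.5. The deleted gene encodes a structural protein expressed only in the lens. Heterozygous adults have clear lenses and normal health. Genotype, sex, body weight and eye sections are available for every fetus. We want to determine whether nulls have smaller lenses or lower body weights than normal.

The gene's product is a structural protein confined to the lens, and that settles the choice of controls. Littermates can mislead when a gene acts in the mother, uterus or placenta to change the pregnancy, as a regulator of hormone exposure such as Dio3 may. Wild-type fetuses can then be affected too, and separate wild-type matings are needed to reveal it. A lens protein in a healthy dam has no plausible route to such an effect. We will use wild-type littermates as the reference and breed no additional cross.

An observer blind to genotype will measure lens diameter in central sections and average the two eyes of each fetus. At each age, lens diameter and body weight will be modeled on genotype, sex and litter size, with litter as a random effect.

The primary estimate will be null minus wild-type littermate, with its 95% confidence interval. Heterozygote minus wild type will be secondary. We will also plot lens diameter against body weight to see whether any reduction is specific to the eye.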